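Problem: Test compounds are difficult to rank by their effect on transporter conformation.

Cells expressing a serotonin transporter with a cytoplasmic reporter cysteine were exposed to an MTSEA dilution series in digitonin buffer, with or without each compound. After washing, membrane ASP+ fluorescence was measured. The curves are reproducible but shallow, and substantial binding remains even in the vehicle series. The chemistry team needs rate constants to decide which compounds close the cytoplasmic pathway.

Likely cause: The cells may be insufficiently permeabilized. MTSEA can enter poorly even at 5 mM, leaving unmodified transporters that bind normally. Rates fitted to such curves partly describe reagent entry, which can obscure conformational effects of only twofold or threefold.

Remedy: Establish access before ranking anything.

1. Without compounds, repeat the five-minute series of 1 μM to 5 mM MTSEA at digitonin doses from zero to above 25 μg/mL. No dose is established for all cells.
2. Wash, subtract fluoxetine-resistant fluorescence, and normalize to matching detergent-only controls.
3. Adopt the lowest dose that maximizes inhibition while controls retain clear membrane binding. Accept incomplete inhibition only if it plateaus with both detergent and reagent.
4. Verify that the construct without the reporter cysteine reacts much more slowly.
5. Repeat the compound curves at this dose, including compounds only during modification and washing into a common buffer.
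6. Calculate k = ln(2)/(t × IC50), with time in seconds and IC50 in molar units. Rank by k relative to vehicle. Ratios below one suggest pathway closure.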